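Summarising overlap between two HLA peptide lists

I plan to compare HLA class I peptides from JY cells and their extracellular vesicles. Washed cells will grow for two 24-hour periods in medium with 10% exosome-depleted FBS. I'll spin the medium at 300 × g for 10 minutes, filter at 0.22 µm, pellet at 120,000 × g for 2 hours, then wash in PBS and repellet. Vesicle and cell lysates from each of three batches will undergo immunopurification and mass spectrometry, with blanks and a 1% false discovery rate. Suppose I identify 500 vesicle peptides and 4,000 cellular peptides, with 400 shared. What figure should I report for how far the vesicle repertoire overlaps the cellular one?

Let's walk along the protocol and ask what each step could add to the vesicle list or take from it. We start with the serum, since depleted FBS still contains bovine protein and some residual vesicles, and an HLA antibody may cross-react with bovine class I. To distort our overlap much, these would have to supply dozens of the 500 identifications. After depletion, a PBS wash and immunopurification, set against vesicles from an HLA-rich B cell line, that is unlikely. Including bovine sequences in the search lets us flag any stragglers.

Next come the spins and the filter. A 300 × g spin leaves debris behind, and membrane from dead cells would carry cellular peptides and inflate the overlap. But our 0.22 µm filter removes large debris and most apoptotic bodies, and short collections from washed cells in serum should keep death low. Small fragments can pass, but they would have to supply a large share of the pellet's HLA to create this result, which is improbable in a healthy culture. The pellet is fairly described as small extracellular vesicles.

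Then we have losses to the filter, tubes, beads and desalting material, which hit the smaller sample harder. Together with incomplete sampling by the mass spectrometer, these mean that a peptide missing from one list may still be present in that sample. That limits what we say about the unshared peptides, but the 400 matches stand. A 1% false discovery rate implies only about five wrong vesicle identifications.

So we report that 80% of the identified vesicle peptides, 400 of 500, were also identified in cells, and we give all three counts. The reverse figure of 10% and the Jaccard index of 9.8% mostly reflect the unequal list sizes. We describe the remaining 100 as detected only in vesicles, without claiming that they are vesicle-specific.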